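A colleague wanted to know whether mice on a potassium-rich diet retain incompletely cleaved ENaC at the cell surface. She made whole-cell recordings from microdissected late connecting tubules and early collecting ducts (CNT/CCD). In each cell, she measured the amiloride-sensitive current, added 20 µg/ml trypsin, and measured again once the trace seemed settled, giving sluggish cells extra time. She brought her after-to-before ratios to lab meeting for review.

These ratios depend on how long she waited. The trypsin response usually peaks within 3–5 minutes and then declines, so a settled trace can understate activation. CNT/CCD currents also rise spontaneously, and her sluggish cells had the most time to accumulate this run-up.

She should repeat the experiment on a fixed schedule. Wash out and reapply 4 µM amiloride every two minutes, confirming that washout is complete. For each cycle, ΔI is the current just before reapplication minus the blocked current. Record two baseline cycles, the second at −1 minute, and add trypsin to both solutions at zero. Calculate R = ΔI(+3)/ΔI(−1) for every cell, however weak its response.

Separate CNT/CCD cells from matching mice need the same schedule with a mock exchange. Subtract their mean R from each treated cell's R. All trypsin-free baths should contain 2 µg/ml soybean trypsin inhibitor to prevent premature activation.

These timings come from one laboratory, so she should locate the peak in pilot recordings before fixing one reading time for all groups.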